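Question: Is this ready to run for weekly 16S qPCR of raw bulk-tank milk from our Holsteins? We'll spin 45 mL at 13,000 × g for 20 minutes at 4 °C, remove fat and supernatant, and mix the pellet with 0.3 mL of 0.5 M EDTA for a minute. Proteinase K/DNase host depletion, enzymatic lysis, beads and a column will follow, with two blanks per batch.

Best answer: One step assumes that a dispersing agent works equally well whenever it is added. A calculation of reagent amounts says nothing about physical state, however, and material squeezed into a lump may respond poorly to a brief exposure.

Your first spin will make such a lump from casein and cells. The casein that survives treatment probably hinders proteinase K, though timing, dose and contact time haven't been disentangled. You would give away signal every week, and your blanks wouldn't warn you.

Make one change before starting: put the EDTA into the whole milk. Add 3 mL of 0.5 M stock (pH 8.0) and 2 mL TE to each 45 mL, mix, and spin as planned. Expect a pellet free of clots and Ct values about 1.6–2 cycles lower, meaning three- to fourfold more signal. Do this from the first week, since switching later could resemble a jump in bacterial load.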